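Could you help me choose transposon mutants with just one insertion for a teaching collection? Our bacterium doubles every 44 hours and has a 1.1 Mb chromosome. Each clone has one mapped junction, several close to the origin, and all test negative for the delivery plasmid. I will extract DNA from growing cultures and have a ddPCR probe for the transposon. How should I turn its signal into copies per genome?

Leftover plasmid would be most people's concern, but your negative tests cover that.

You still need a denominator, and treating any single-copy gene as equivalent means trusting other species' fork speeds to make position irrelevant. Expectations formed on one class of cases get imposed on the next. Vessel-tracing software trained on eyes and chick membranes can similarly turn a thick skin vessel into a network, possibly because it learned different widths.

Here, assuming quick replication would hide the surplus of DNA near the origin. Against a terminus gene, your origin-proximal mutants would read high and might be rejected as carrying second insertions.

Slow growth offers no guarantee: at this doubling time, one such copy can read 1.3–1.7, probably owing to replication. For each clone, choose a single-copy reference within 10 kb of its mapped junction and duplex it with the transposon probe. Calculate −ln(negative/total droplets) for each channel, and divide transposon by neighbour. In stage-matched wild type, measure each native site against its neighbour to set the baseline, and against a terminus gene to see how much position matters.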